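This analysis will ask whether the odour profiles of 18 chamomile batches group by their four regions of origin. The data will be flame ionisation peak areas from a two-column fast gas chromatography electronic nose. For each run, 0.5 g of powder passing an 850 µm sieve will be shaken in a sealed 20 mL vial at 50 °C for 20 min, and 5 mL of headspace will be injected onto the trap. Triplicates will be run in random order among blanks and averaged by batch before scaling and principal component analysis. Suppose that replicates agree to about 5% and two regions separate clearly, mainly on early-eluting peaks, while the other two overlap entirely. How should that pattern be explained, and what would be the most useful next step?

Static headspace analysis is most straightforward for liquids, where volatiles mix and partition quickly from a uniform matrix. A dried plant powder releases them more slowly from glands and tissue, so twenty minutes might not bring it to equilibrium. A comparative fingerprint, however, needs only consistent release. The powder is sieved, mass and timing are fixed, run order is random, and replicates agree to about 5%. Timing variation is therefore too small to explain clear separation. The light compounds driving that separation are also the ones likely to equilibrate fastest, so a kinetic artefact would require large regional differences in texture, which nothing here suggests.

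The method also relies on the informative compounds being volatile at the incubation temperature. Chamomile meets that condition in part. At 50 °C, small aldehydes, alcohols, esters and monoterpenes are favoured over heavier constituents such as the bisabolol oxides. Early peaks can therefore be expected to carry much of the information, and regions that differ mainly in heavier oil components could overlap. This limits the scope of the comparison without invalidating it. Light volatiles can also reflect drying and storage, so a regional difference need not come from the growing conditions themselves.

The likeliest explanation is that two regions have real, distinct profiles of light volatiles, while the other two are too similar for these principal components to resolve. With only four or five batches per region, that supports partial grouping by origin, although it does not establish that the overlapping pair are chemically identical or smell alike. The most useful next step is to identify the peaks with the largest loadings, using retention indices on both columns and confirming them by headspace GC-MS with standards. Their identities, read alongside drying and storage records, will help show what the regional difference represents.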